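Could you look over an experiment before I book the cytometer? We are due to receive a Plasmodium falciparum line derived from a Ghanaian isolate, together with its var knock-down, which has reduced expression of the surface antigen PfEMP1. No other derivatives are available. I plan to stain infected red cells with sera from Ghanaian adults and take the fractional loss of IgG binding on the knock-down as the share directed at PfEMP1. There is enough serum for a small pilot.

Use the pilot to test a second baseline before relying on that subtraction. In the 3D7 and E8B lines, with Kenyan and Papua New Guinean sera, var knock-down leaves about twice the IgG binding left by deleting SBP1, a PfEMP1 trafficking protein. Whether your isolate and sera behave alike is unsettled, but if they do, your calculation would give only the low end of the answer.

A matched SBP1 knockout would be the direct comparison. Without one, the first thing to try is mild trypsin, which takes the 3D7 knock-down to roughly the knockout level with Kenyan adult sera.

1. Choose a few reactive sera and some malaria-naive controls, and match both lines at the pigmented trophozoite stage.
2. Incubate intact cells of each line for 15 minutes at 37 °C in PBS, with and without 10 µg/mL TPCK-treated trypsin. Stay at that dose, since 1 mg/mL also cuts the RIFIN family of surface antigens.
3. Add trypsin inhibitor, wash, and stain all four preparations for bound IgG with sera at 1:10.
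4. Subtract the geometric mean fluorescence of uninfected cells from that of infected cells. Then subtract the naive mean for the same preparation.
5. Call untreated parental binding P, untreated knock-down binding K, and treated knock-down binding T.

Look at the treated parent first. If its binding has not fallen, the pilot tells you nothing about the baseline, so check the enzyme. If trypsin lowers the parent alone, keep the untreated knock-down and present (P − K)/P as a conservative share.

If T is also below K, the share runs from (P − K)/P to (P − T)/P. The top value counts everything trypsin removed as PfEMP1, and preferring it would require PfEMP1-specific staining or adhesion on the knock-down. In that case, carry the treated arm into the full experiment and report both ends.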